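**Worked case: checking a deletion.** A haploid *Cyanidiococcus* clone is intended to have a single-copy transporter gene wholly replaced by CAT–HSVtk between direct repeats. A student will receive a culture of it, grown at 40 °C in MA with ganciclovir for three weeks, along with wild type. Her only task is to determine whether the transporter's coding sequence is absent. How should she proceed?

The culture's history involves a selection carried over from another genus, and such selections can leave unwanted cells alive. Indeed, ganciclovir works in *Galdieria* but, for unknown reasons, hardly inhibits CAT–HSVtk *Cyanidiococcus*. Marker removal there takes 10 µg/mL 5-fluoro-2′-deoxyuridine, which kills most carriers in a week and gives outgrowth at about three weeks.

Those survivors mislead only if they differ from recombinants in the property being measured. Her flask may well be full of them, but neither keeping nor losing the cassette can restore a deleted gene.

She should therefore extract DNA from the bulk culture and run an ordinary PCR with primers inside the transporter sequence. Wild type supplies the positive control, and an unrelated locus checks DNA quality. If only the mutant's transporter band is missing, she can report the sequence absent.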